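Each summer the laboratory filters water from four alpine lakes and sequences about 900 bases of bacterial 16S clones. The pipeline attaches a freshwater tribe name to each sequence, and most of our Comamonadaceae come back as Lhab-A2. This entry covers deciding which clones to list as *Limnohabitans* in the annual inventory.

Mountain lakes can hold both lineages that Lhab-A2 appears to contain: LimD, within *Limnohabitans*, and another related to *Polaromonas*. Neither label nor habitat settles the genus.

1. Gather references from throughout each candidate tribe, plus almost complete sequences of cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and all other neighbours. Missing genera conceal misplaced references.
2. Always degap the references and realign them with the clones in MAFFT. A fixed alignment preserves small errors that changing tree algorithms cannot expose.
3. Compute maximum likelihood and Bayesian trees under the best-fitting model to measure support.
4. Recompute using the original alignment, then with all sequences cropped to the cloned region. Reliable groups survive the length change after realignment.
5. Note whether the tribe divides and where each clone falls, because its branches imply different genera.
6. Examine the R-BT065 and Rho-BAL47 sites if sequenced. LimD has both targets, and the other branch has neither.
7. List *Limnohabitans* only when stable placement and available signatures agree. Record doubtful clones by family and tribe to avoid overcounting.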